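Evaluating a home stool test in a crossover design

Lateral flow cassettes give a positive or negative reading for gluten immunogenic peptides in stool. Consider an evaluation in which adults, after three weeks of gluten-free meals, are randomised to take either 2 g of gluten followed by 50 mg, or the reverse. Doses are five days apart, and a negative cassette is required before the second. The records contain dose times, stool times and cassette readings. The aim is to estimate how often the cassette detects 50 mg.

Analyse the two orders separately. After a gram-scale dose, excretion is intermittent, and peptides can return a week or more later despite several negative days. A negative cassette therefore does not establish washout, and pooling the orders can flatter the test. Measuring concentration rarely helps, because late excretion and fresh small doses give similar levels.

1. Time every positive from each preceding dose. Use windows of 0.5 to 3 days for 50 mg and 0.5 to at least 8 days for 2 g.

2. Attribute a positive only if it lies in a single window. When a dose's only positives lie in both, record "indeterminate, possible carryover", whatever negatives intervened.

3. Calculate detection with indeterminate cases counted first as detected and then as undetected. Here, everyone given 2 g first has a small-dose window 5.5 to 8 days after the large dose. State that this order cannot isolate 50 mg, and base the estimate on those given 50 mg first.

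4. Measure carryover in a group given only 2 g, with identical sampling times and the same negative-cassette requirement. If c is their positive fraction and q is the fraction after both doses, true detection is p = (q − c)/(1 − c), assuming independence. This corrects a group rate without identifying the source in any individual.

5. In future evaluations, give 50 mg first and allow about four days. After gram doses or a normal diet, wait longer than a week and also require negative stools. Two weeks is cautious but untested.

6. Collect every bowel movement, homogenise it and test at least two aliquots. Parallel urine tests help flag fresh exposure, although they can miss small doses.

The windows rest on limited ELISA evidence with encapsulated gluten and may differ for less sensitive cassettes. The group given only 2 g provides a check for the device in use.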